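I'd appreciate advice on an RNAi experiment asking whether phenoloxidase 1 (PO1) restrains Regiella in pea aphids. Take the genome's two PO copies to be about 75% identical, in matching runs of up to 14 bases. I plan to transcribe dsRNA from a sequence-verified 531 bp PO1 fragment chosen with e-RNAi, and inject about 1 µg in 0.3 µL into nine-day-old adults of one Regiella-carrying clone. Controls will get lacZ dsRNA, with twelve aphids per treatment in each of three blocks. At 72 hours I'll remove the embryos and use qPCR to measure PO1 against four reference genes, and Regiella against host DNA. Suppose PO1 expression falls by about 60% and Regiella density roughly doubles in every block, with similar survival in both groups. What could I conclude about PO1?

You could conclude that PO1 helps restrain Regiella in adults of this clone, since a partial knockdown is enough to let symbiont density roughly double within three days.

With two PO copies, it is natural to ask whether the dsRNA also silences PO2, which would leave you unable to credit PO1 specifically. Dicer cuts long dsRNA into guides of about 21 bases, and efficient cleavage of a transcript needs close pairing along most of a guide. Your copies share runs of no more than 14 bases, so no guide can match PO2 perfectly, and at 75% identity a typical one will carry about five mismatches. Appreciable PO2 silencing is therefore unlikely, and the effect can reasonably be assigned to PO1.

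The rest of the design supports that reading. The lacZ group shares the wound, injected volume and dsRNA load, and similar survival argues against selective loss of aphids producing the difference. Four reference genes give a stable basis for the 60% knockdown. Removing embryos means that you are measuring the mother's own infection, without variation in embryo number affecting the ratio of Regiella to host DNA. Seeing the increase in all three blocks shows that it is repeatable.

Report the fold change with its confidence interval from an analysis that includes block. Whether PO1 acts directly through melanisation or through another effect on host physiology would be a question for later work.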